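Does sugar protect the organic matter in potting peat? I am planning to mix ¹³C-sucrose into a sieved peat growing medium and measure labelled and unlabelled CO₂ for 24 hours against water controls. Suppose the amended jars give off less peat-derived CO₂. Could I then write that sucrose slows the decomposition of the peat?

That result would show only that less native carbon was respired. Spruce organic soil given plenty of glucose also respires less native carbon for a day, yet its gross nitrogen mineralisation increases about three- to tenfold. The favoured explanation is that microbes dismantle organic matter to get nitrogen, with recycling inside the biomass as the runner-up. The missing CO₂ may just reflect sugar being burned in place of cell reserves or organic matter.

Find out whether peat and sucrose behave similarly before buying tracer for everything. Run triplicates with water, your working dose and a high dose, keeping moisture and added ¹⁵NH₄Cl identical. Alongside the gas jars, extract matching jars with 1 M KCl at 0, 4 and 24 hours. Check that ammonium remains measurable, then use:

Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Here M is ammonium-N per mass of peat, E is its ¹⁵N atom% excess and t is elapsed time.

If nitrogen goes up while carbon goes down, I would start by giving both differences from the controls. Leave "slows decomposition" out until you have measured biomass nitrogen and breakdown directly.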